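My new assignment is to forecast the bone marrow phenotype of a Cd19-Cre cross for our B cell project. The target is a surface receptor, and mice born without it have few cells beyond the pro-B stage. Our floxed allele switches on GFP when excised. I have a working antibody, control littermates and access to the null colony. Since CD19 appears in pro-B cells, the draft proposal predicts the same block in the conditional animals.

The draft treats the onset of CD19 as the moment the receptor vanishes. Cre must first accumulate and excise both alleles, and then the existing protein must decay. Cells could pass the sensitive step meanwhile. That is the concern with PLZF-Cre and Il2rb, where iNKT development looks normal despite a severe germline defect. One driver and allele cannot tell me how ours will behave, so I need a pilot.

First, I will measure the GFP-positive fraction in pro-B, pre-B, immature and mature B cells. I will genotype sorted cells too, because GFP could reflect excision of just one copy.

Second, and most important, I will stain for the receptor at each stage and calculate (GFP-positive intensity − background) / (stage-matched control intensity − background). I will predict the null phenotype only if most cells have lost the protein before the pro-B to pre-B transition. If it disappears later, marrow populations could be normal.

Third, I will compare deleted and undeleted cells within each mouse. A GFP-positive share that shrinks with maturation would suggest selection for escapees. A growing share would suggest continuing deletion that the cells tolerate.

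Fourth, I will measure a downstream target and ligand-induced signalling. A lower target level need not mean fewer cells, so I still need absolute counts.

Fifth, I will run young null animals alongside and check their other blood lineages. Their defect alone does not prove that B cells need the receptor themselves. Mb1-Cre is an earlier option, although I would have to validate it too.

A strong phenotype remains possible if excision is efficient, the receptor turns over quickly or mature cells need it continuously. If counts are normal and protein persists, I will write that B cells tolerate this degree of loss. I could not then say whether residual signalling sufficed or the requirement had already passed.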